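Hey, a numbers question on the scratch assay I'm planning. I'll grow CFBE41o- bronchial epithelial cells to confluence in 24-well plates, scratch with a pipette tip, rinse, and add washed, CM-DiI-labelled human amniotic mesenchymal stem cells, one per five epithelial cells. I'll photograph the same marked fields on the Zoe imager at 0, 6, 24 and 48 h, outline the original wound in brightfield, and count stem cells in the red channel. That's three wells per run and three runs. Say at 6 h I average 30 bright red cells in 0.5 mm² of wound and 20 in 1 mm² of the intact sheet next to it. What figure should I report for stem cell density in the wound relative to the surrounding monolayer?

A stem cell in this assay takes CM-DiI into its membranes, is washed free of excess dye, and sinks through the medium over the first tens of minutes. It lands on either the exposed wound surface or the top of the epithelium, then begins to attach, spread and perhaps crawl a short distance. By 6 h it has had little time to divide or dilute its label, so it should still be one intensely red object.

Could an epithelial cell be mistaken for it? Epithelial cells do autofluoresce, especially when injured, but mostly in the blue and green, and their red signal is normally far below that of CM-DiI. To erase the enrichment, 20 of the 30 bright cells in the wound would have to be false, in an area that has been scraped and rinsed largely free of epithelium. That is implausible. Dye transfer is similarly unlikely to matter, since washed cells would pass on mostly faint specks over six hours.

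The cell's landing place does affect what the number means. It can grip the exposed surface more readily than the apical face of an intact sheet, so it may accumulate in the wound through better attachment as well as through movement. That could explain much of the enrichment, but it leaves the measured density valid. Using the original wound outline also prevents the advancing edge from shrinking the denominator.

The wound holds 30 cells in 0.5 mm², or 60 cells/mm², against 20 cells/mm² in the adjacent sheet. The figure to report is a threefold stem cell density in the wound relative to the surrounding monolayer at 6 h. Calculate the ratio per well, summarize it across the three runs, and describe it as enrichment in the wound.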